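A step meant to do one piece of chemistry can do a second unnoticed. I read two examples today.

Bee venom phospholipase clips a fatty acid from phosphatidic acid, but some product can also lose its phosphate, probably to a contaminating enzyme. If the phosphate carries the radiolabel, the stray lipid is invisible and the yield is overstated.

Hot thiolate, meant to strip methyl groups from two sulfurs on linked aromatic rings, can expel one sulfur and close a new ring, possibly because that ring is aromatic too. The NMR spectrum passes for the intended product's. In both cases, vanished starting material gets credited to the wrong reaction.

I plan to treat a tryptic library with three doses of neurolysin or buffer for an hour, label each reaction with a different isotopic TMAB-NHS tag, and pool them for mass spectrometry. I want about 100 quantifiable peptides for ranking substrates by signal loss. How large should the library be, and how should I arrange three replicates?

I too would be crediting disappearance to one reaction when my material goes through other chemistry. Anything altered during labeling leaves its expected peak, as the lipid leaves its radioactive spot. Worse, each tag is a separate preparation, so losses can differ. Loss in an enzyme channel would mimic cleavage, and loss in the control would hide it.

The particular fact I need is that TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. I'll search for those products and exclude every peptide containing these residues, including the unmodified forms, since those are what get depleted. That may cost half the library, so I'll aim for at least 200 detectable peptides and reassign the tags among doses in each replicate.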